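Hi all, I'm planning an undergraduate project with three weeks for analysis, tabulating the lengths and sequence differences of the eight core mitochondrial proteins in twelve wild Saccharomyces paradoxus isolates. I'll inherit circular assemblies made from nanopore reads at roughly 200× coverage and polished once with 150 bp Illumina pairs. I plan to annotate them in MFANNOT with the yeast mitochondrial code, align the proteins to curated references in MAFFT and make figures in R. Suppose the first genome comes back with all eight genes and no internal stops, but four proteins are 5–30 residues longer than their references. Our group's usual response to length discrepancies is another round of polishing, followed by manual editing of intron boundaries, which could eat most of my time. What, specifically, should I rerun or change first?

I'd start with whether polishing could explain this. Nanopore homopolymer errors can survive one round in such AT-rich DNA, but they mostly cause frameshifts and early stops. One near the end of a gene could lengthen a protein, yet four extensions with no broken genes would be an odd result, especially at 200× with Illumina correction.

Intron boundaries can add residues, but among these eight genes you would expect introns only in COX1 and COB, so they could explain two cases at most. The point where the circle was opened could disrupt a gene, but hardly four. Var1 really does vary in length, so I'd be slow to correct that one. Your references could also contribute if they are mature proteins, since Cox2 and Atp6 lose short leaders, although curated entries normally give the precursor.

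That leaves the genetic code. You need the yeast mitochondrial table to read TGA as tryptophan and CTN as threonine, but it also reads ATA as methionine and allows it as a start. The DNA upstream of these genes is very rich in A and T, so an in-frame ATA can easily occur shortly before the usual ATG. In-frame TAA stops are common there too, which would keep any extension short. An annotation starting at such an ATA would give you an intact protein with a few extra residues, and further polishing would leave it unchanged.

This is easy to recognise in the MAFFT alignments you already plan to make. The extra residues should overhang the N terminus, be rich in asparagine, isoleucine, lysine, tyrosine and the like, and end at a methionine aligned with the reference start. Internal insertions or C-terminal tails would need a different explanation.

So change the start assignments first, keeping the assembly and the translation table. Wherever an overhang begins at an alternative start and an in-frame ATG matches the reference start, move the annotation to that ATG, retranslate and realign. Script that rule in R for all twelve isolates, leaving internal Var1 differences intact. I'm fairly confident this will resolve most of the discrepancies, and the first genome should tell you within an afternoon.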